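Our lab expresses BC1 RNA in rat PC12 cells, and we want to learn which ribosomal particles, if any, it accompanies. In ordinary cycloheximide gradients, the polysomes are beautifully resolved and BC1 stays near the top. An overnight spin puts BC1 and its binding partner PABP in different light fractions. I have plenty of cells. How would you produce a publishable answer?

Writing this up now would label BC1 ribosome-free when its complexes may have fallen apart in the tube. Its separation from PABP is a warning, however good the polysomes look. A lightly fixed repeat could mislead you in the same way, so build the experiment around strong fixation and sonication.

Prepare two 15 cm dishes at 80% confluence for each of five formaldehyde levels: 0, 0.5, 1, 2% and one above. Add cycloheximide at 100 µg/mL for 5 minutes and maintain it afterwards. Fix with methanol-free formaldehyde in serum-free medium, rocking for 10 minutes at room temperature. Bring glycine to 100 mM, then immediately collect and wash in cold PBS.

Take up each pellet in about 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl containing DTT and inhibitors. Add Triton X-100 and deoxycholate to 0.5% each. Apply a microtip five times for 10 seconds on ice, at roughly 30% power. Fixed polysomes endure this. Microcentrifuge cold for 10 minutes, pass through a 0.45 µm filter and run on 10–50% sucrose.

To 400 µL of each fraction, add 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. Shake for one hour at 42°C and another at 55°C before extracting RNA. Give separate protein aliquots 15 minutes at 95°C.

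Let BC1 decide the dose. Plot its signal in 40S and heavier fractions over its total, and take the plateau or the last dose with efficient lysis. This may be near 2%, but that value is not established for PC12 cells. Peaks will spread, so identify them by rRNA.

Verify that PABP follows BC1, eIF3 still concentrates at 40S and an unrelated small RNA does not shift. Finally, blot unfixed aptamer-tagged BC1 and aptamer-only pull-downs for ribosomal proteins. Claim only comigration from the gradients, because fixation can trap bystanders.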